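Lower test errors might persuade you that a molecular energy model is better with its single-atom terms pinned to the training mean. Yet that choice distorts the fitted interactions, and the model can predict an energy drop where a barrier belongs, probably because it lacks a deep binding well. Any fit can conceal a bad constraint by bending its other parts.

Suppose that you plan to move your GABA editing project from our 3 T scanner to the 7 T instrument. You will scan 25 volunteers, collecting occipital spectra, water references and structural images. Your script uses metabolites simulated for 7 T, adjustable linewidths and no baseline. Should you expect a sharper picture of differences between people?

Your constraint is that everything except metabolites is pinned at zero, and GABA is the part that can bend. At 3 T, it probably broadens to engulf macromolecules and a separate 3.2 ppm feature. If that also happens at 7 T, excellent residuals could accompany inflated values that reflect individuals poorly.

We ask users to choose fits by what the GABA component covers, even at the price of residual peaks. Plot your mean components and look for spread across 3.2 ppm. Try a two-proton macromolecule Gaussian at 3.0 ppm with a stiff baseline, report its sum with GABA, and replot. The usual 14 Hz width needs reassessing at 7 T. Tracking of grey matter fraction is a useful second test, but with 25 volunteers, let the plots decide.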